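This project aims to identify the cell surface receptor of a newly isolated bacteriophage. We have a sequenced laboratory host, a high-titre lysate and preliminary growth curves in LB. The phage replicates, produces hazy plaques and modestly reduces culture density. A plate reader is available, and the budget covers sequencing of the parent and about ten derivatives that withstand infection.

We will first find a medium in which the phage clears the parent, and retain it through selection and validation. Going straight to LB risks recovering unmutated cells that displayed too little receptor to be killed.

1. We will compare LB with MOPS minimal medium containing 20 mM acetate, calcium and iron. Cultures will start at 10⁵ CFU/mL, with and without phage at a multiplicity of infection (MOI) of 1. Inocula will match the growth phase used for selection, and optical density will be followed for 24 hours.
2. We will divide each infected curve's area by its control's. Proceeding requires a low ratio and visible clearing. If neither medium qualifies, we will try others, or oxygen limitation with nitrate if the host permits. Genetic sensitisation is a later option because it can change which mutants appear.
3. Cells grown to OD600 0.5 in the chosen medium will be diluted into 90 wells. Each will hold 10⁴–10⁵ cells and 10⁸ PFU in 200 µL. Sealed plates will be shaken at the host's growth temperature, for 36–48 hours if the medium is minimal.
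4. With K clear wells and N cells per well, mutant frequency will be estimated as −ln(K/90)/N. We will adjust N until K is 20–80. If all wells grow, resistant survivors will prompt a smaller inoculum, and sensitive survivors will send us back to step 1.
5. Survivors from independent cultures will be streaked three times and retested in the same medium, then sequenced with the parent.
6. We will measure free phage after ten minutes at MOI 0.01. A receptor assignment requires that the parent binds phage, the mutant leaves nearly all unbound, and complementation restores adsorption and plaquing.

Support for this strategy is limited and varies between laboratories. Step 1 therefore tests whether it applies to our host.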